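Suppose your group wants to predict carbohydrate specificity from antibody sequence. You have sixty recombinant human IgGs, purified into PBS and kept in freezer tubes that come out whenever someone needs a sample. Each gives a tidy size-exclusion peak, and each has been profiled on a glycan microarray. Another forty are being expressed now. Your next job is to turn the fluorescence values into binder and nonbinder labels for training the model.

Before you assign a label, ask whether the binding belongs to the sequence or to the tube. IgG frozen in plain buffer can gain binding, probably through aggregation or partial unfolding. The pattern can look selective, and that tidy peak will not warn you. Your model could end up learning freezer history.

So let the array judge the samples. Run a protein-specific antibody both fresh and after several unprotected freezes, and mark the spots it gains. Withhold labels from antibodies that bind only those spots. You may lose a true binder, so express important ones again and confirm them independently. Binding across related glycans deserves more trust.

For the forty new antibodies, measure concentration and keep an unfrozen reference. Then, before any freezing, add one part 1 M trehalose to four parts antibody, giving 0.2 M. Bovine serum albumin at 1% also works. Correct for dilution and freeze single-use aliquots. Don't expect either additive to rescue the old tubes. Protection over months is unestablished, so profile your references early and compare later.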